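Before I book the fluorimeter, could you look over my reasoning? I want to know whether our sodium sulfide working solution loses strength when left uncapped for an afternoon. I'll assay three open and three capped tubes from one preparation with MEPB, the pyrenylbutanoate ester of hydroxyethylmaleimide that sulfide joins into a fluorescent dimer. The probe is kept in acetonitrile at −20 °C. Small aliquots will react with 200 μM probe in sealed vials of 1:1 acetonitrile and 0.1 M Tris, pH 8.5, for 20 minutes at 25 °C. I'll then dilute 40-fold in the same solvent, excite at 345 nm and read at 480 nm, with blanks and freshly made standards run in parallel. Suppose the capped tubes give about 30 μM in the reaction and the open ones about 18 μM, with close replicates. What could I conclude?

Let me start with the probe budget. Each sulfide takes two MEPB molecules, so 30 μM uses 60 of your 200 μM, which leaves a comfortable excess.

I do wonder about pH 8.5, because maleimides ring-open in base and the ester could hydrolyse too. Still, sulfide adds to maleimide much faster than hydroxide does at that pH, so capture should be done before much probe is lost. An ordinary alkyl ester should barely be touched in 20 minutes at 25 °C, and the stock is protected by being kept cold in acetonitrile. Opening a succinimide ring after the reaction would leave the two pyrenes linked anyway.

Could a modest loss mimic your result? It would have to affect the open-tube samples more than the capped ones. Small aliquots into that much Tris will all end up at the same pH, and the standards get the same solvent for the same time, so any loss is absorbed into the calibration. Hydrolysis can't account for the gap.

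That leaves 18/30, or 60% remaining, which is quite believable when an open tube lets H₂S escape and oxygen enter. You could conclude that an afternoon uncapped cost the solution about 40% of its sulfide relative to keeping it capped. Book the fluorimeter, and keep your working solution fresh and tightly closed.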